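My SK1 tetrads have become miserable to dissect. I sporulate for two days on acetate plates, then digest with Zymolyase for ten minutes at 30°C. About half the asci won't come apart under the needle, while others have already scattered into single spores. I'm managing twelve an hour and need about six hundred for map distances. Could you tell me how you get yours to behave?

Having both stubborn and scattered asci usually means uneven digestion, followed by too much handling. Clumps shield the asci inside while the exposed ones overdigest, so do all your mixing before the enzyme goes in.

Suspend a match head of cells in water, vortex well, spin down and resuspend thoroughly in 45 µL of 1 M sorbitol with 10 mM phosphate buffer, pH 7.5. Add 5 µL of 1 mg/mL Zymolyase 100T, or about 5 mg/mL if yours is 20T. Mix the stock first because it settles. Incubate at 30°C and take 10 µL samples at 5, 10, 15 and 20 minutes, easing each into 100 µL of cold sorbitol on ice. Choose the earliest time when most tetrads have lost their tight outline and relaxed into a diamond. From then on, don't vortex or spin. Use a cut tip and let a drop run across a tilted plate.

If they are still tough at 20 minutes, suspect tired enzyme. Make a fresh stock, freeze single-use aliquots and double the dose if needed. Also look at some undigested cells. If free spores are already common, harvest earlier, since SK1 is often ready at 24 hours. If you see many immature asci, use thinner patches of freshly grown cells. Should plates remain uneven, switch to well-aerated liquid 1% potassium acetate, supplemented for any auxotrophies.

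Dissect on level YPD plates that have dried for a couple of days, and let the streak soak in first. To split a reluctant tetrad, rest the needle on it and tap the bench. Give up after about ten seconds, and replace the needle if even well-digested spores are hard to pick up. Never assemble a tetrad from loose spores, because false tetrads inflate map distances.

With a good digest, 40 to 60 an hour is realistic, which makes your six hundred about 10 to 15 hours of work. Refrigerate one good sporulation and digest a little fresh each day that week.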